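How can a sample pass its quality check after losing the thing you wanted?

Cell biologists meet this when they break cells open to see which proteins sit on chromosomes. The loosely attached regulator YAP1 washes away and seems to have been mostly unbound. Histones, the tightly attached proteins used as controls, stay put.

Biochemists risk it when they wash an enzyme stalled on its target. The pair stays together, but a small molecule, ADP, probably slips from the enzyme's pocket. Fresh ATP then frees the enzyme unaided, and its regulators look unnecessary.

Both preparations keep their toughest associations, and so seem intact.

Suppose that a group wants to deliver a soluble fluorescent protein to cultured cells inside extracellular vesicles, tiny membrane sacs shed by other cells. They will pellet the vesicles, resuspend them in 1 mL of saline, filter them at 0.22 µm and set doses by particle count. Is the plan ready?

The untethered protein corresponds to YAP1 or ADP, the filter to the washes, and the particle count to the reassuring survivors. A vesicle that has leaked can still be counted, so the group might reject a perfectly good carrier.

For vesicles this is only a suspicion, but it has a close precedent. Filtering concentrated baculovirus, another membrane-wrapped carrier, can severely reduce delivery of enclosed protein while hardly affecting gene delivery, probably because its envelope tears. YAP1 can be chemically anchored and ADP added back, but the remedy for baculovirus is to filter only before concentration.

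The group should pilot that order: pass the dilute medium through a 0.45 µm filter, pellet in sterile tubes and work aseptically thereafter. They should then split the concentrate, filter half, and compare fluorescence inside cells at equal, non-saturating particle doses. If the filtered half delivers less, the final filter should go.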